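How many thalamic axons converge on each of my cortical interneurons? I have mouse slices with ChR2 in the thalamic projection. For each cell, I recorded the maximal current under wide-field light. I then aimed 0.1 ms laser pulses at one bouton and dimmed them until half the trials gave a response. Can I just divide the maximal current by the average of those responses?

Your count could come out about 2.5 times too high. Barely activated boutons can give late, jittery, miniature-sized successes, around 40% of an axon's full response, which shrinks your denominator.

At each bouton, increase pulse energy until success amplitude and failure rate both plateau and latency is consistent. Divide by the average plateau response across boutons, including failures, since the maximal current includes them too. Keep to one axon by using a small spot, whose response disappears about one diameter away, instead of dimming it. Labs differ on this effect, so check whether your own successes grow above threshold.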